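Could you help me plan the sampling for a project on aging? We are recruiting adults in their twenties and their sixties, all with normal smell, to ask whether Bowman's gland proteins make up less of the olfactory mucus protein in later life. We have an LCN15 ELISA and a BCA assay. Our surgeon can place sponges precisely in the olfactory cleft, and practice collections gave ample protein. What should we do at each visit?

Make head-down lavage your main collection. It yields much less concentrated fluid, but you can expect about ten times as much LCN15 relative to protein. Your surgeon's precision and your yields cannot establish olfactory origin. The olfactory lining is scattered deep in the cleft, where pooled saline probably reaches it better than a sponge does.

At each visit, have the participant kneel with their forehead down on the floor. Introduce 1 mL of saline warmed to 37°C into one nostril, time one minute, and catch the fluid as they stand. Snap-freeze it in liquid nitrogen for storage at −80°C. Also take respiratory mucus using a ten-minute nostril sponge.

Start the ELISA at 2.5 µg/mL total protein, adjust by serial dilution, and compare LCN15 per microgram between ages. Because the method has had little validation, divide each lavage ratio by its respiratory counterpart and look for enrichment of several dozenfold.

Watch posture closely, since poor positioning in older participants could mimic aging. Use cleft sponges for anyone unable to kneel, and analyze those samples separately.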